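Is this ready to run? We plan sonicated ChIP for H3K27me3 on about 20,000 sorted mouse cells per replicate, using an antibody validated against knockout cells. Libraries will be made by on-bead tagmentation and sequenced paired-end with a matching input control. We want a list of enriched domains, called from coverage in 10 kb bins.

Antibody specificity is the usual anxiety, and your knockout validation addresses it.

What caught my eye was the second round of cutting, since that can mislead any analysis that treats fragment ends as brackets around a target. When a transcription factor is located from forward and reverse 5′ ends, on-bead Tn5 mixes the strands across the site, probably by holding on to cut pieces. It also spreads signal over hundreds of bases. For that job, ligating to the sonicated ends gives better positions.

The damage depends on your needing those fine positions, however. You are counting coverage in 10 kb bins, without asking which side of a protein an end lies on. Scarce material and a question about enriched regions are just the conditions in which tagmentation is a reasonable choice. Go ahead: tagment on the beads, wash, amplify, and call domains against your input as planned.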